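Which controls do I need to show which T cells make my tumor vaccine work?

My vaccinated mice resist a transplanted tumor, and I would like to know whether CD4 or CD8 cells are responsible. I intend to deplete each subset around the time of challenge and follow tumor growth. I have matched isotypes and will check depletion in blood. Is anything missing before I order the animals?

Stain the very cells you will inject with each depleting clone. Include Fc block, a viability dye, an isotype and splenocytes as a positive control. Repeat on tumor from untreated mice with host lymphocytes gated out, since expression can shift in vivo.

Lineage is no guarantee. Even a myeloma, MOPC315, is said to express CD4 and to be slowed by anti-CD4, although the evidence is thin. An antibody that hits both tumor and T cells can make essential cells look useless, and your controls would miss it. Comparing antibody with isotype in unvaccinated mice will reveal effects unrelated to the vaccine.

If the tumor stains, use a validated target knockout of the line, or skip the antibody and transfer negatively selected immune T cells, with and without the subset, into naive recipients.

If it is negative, cross vaccine or control with antibody or isotype. Protection is the controls' mean log burden minus that of vaccinated mice, and its drop under depletion is the subset's contribution. That arithmetic cannot reliably correct for direct killing.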